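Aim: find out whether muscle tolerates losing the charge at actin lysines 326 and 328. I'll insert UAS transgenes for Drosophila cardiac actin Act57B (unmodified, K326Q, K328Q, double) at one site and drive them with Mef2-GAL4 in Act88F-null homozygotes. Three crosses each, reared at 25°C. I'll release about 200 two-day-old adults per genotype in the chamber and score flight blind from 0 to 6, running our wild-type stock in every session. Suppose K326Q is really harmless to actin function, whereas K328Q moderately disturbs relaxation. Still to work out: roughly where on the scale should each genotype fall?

Let's start with what separates our transgenic flies from the wild-type stock, besides those lysines. Their indirect flight muscles have lost Act88F, so one UAS transgene must supply essentially all their thin-filament actin. These muscles are so sensitive to dose that losing even one Act88F copy wrecks flight. We would need near-normal output, which Mef2-GAL4 driving one insertion is unlikely to deliver.

We have also changed isoform. Some Act57B mixed with native Act88F should be tolerated, but complete replacement asks it to support specialised, stretch-activated contraction alone. Even abundant Act57B is unlikely to restore flight.

Could these handicaps cancel, since every transgene shares them? Only if the unmodified control still flies. Once it falls to the floor, harmless and harmful mutations score alike.

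So we should expect roughly 5 to 6 for the wild-type stock and 0 to 1 for all four transgenic genotypes, including unmodified Act57B and K326Q. That would tell us nothing about charge tolerance. Let's check rescue by the unmodified transgene before scaling up, and plan to use an Act88F wild-type background, where K326Q should match a flying control while K328Q and the double probably score lower. For complete replacement, we should mutate Act88F under its own regulatory sequences.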